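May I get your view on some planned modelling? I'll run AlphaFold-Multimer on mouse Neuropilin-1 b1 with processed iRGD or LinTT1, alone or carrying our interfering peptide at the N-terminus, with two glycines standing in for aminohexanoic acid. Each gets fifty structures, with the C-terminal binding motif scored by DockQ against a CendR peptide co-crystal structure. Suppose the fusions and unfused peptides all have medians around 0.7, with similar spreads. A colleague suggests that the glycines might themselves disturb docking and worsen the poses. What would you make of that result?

I start from what the glycines would have to do. Neuropilin-1 b1 grips the C-terminal basic residue and its free carboxylate, while the linker sits at the other end of the targeting peptide. To disturb docking, it would have to pull the motif out of register or bring the cargo into a clash. Two flexible residues without side chains are poorly suited to either. More directly, any appreciable damage should lower the fusion scores or add a tail of bad poses. With medians around 0.7 and similar spreads, I see neither, and a shift of a few hundredths would not change my reading.

If I imagine this work eventually proving wrong despite those matching scores, which step would I suspect? I would look at the move from predicted pose to real binding. AlphaFold may place a familiar C-terminal motif in this pocket very readily, and a score confined to that motif says little about whether the cargo masks it part of the time in solution. That could matter if the interfering peptide is strongly acidic or aggregates, but nothing given suggests so, and N-terminal attachment is the natural way to keep a CendR motif available. It limits claims about affinity without undermining the comparison of poses.

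I also wonder whether the real linker could behave differently from its stand-in. Aminohexanoic acid spans seven backbone atoms against six for two glycines, and is more hydrophobic and lacks the central amide. Both are short, flexible and uncharged, so I doubt that this difference would alter how the far end sits in the pocket.

I would take the result at face value: the fusions are predicted to preserve the CendR binding pose about as well as the unfused peptides, with medium-quality agreement to the crystal reference. Your colleague's suggestion is not supported, and I would not redesign the linker over it. Whether affinity is equally preserved is a question for a binding assay.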